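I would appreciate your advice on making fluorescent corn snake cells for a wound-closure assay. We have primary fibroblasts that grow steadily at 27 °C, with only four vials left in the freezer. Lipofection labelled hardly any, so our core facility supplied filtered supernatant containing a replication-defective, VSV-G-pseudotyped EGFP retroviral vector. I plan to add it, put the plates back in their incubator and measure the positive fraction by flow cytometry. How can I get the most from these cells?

The detail that catches my eye is that the plates would go back to 27 °C with the vector on them. Mammalian retroviral vectors tend to deliver poorly in such cool conditions, possibly because their enzymes need more warmth. Sea turtle fibroblasts take up genes much better during a night at 37 °C and carry on growing afterwards. The evidence is limited and does not establish what snake cells tolerate, so spend one vial on a pilot at biosafety level 2.

1. Expand the cells at 27 °C and seed six-well plates for three infection temperatures: 27, 30 and 37 °C. Begin at about 40% confluence.
2. Mix one batch of supernatant with an equal volume of complete medium and add polybrene to 6 µg/mL. Dispense 2 mL per well, allowing replicates for each temperature and harvest day.
3. At every temperature, include wells with medium alone and wells with polybrene but no vector. Damage in both points to heat, whereas damage only with polybrene points to the reagent.
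4. Incubate all plates for 16 hours in humidified 5% CO₂ at their assigned temperatures.
5. Replace the liquid with 2 mL of fresh medium and put everything back at 27 °C. The warming is for infection only.
6. Run cytometry with a viability stain at about three days and again at five to seven days. Keep spare wells to watch for renewed division.
7. Pick the condition with the largest number of living green cells that resume growth. A high percentage is of little use if most of the culture has died.

If 37 °C injures the cells, reduce the time or settle for 30 °C. Resolve the temperature before asking for concentrated vector or adding more polybrene. Once you have expanded the labelled population, compare its morphology and karyotype with those of the original cells before starting your wound assays.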